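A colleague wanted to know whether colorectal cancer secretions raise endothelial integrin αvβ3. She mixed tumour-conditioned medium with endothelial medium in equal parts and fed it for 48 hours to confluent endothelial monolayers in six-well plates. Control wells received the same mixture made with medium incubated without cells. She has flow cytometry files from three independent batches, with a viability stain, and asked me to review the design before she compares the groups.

Her design is sound. Equal parts becomes a problem when self-assembled vessels in fibrin must stay perfusable for about a week. Those vessels keep sprouting and widening until flow is unreliable, so one would use about one-third conditioned medium and check perfusion on the chip.

Her cells, however, are monolayers on plastic, with no lumens to keep open and no gel to detach. She should keep her mixture, gate on live single cells, and compare median αvβ3 fluorescence with the matched control within each batch, treating the batches as replicates.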